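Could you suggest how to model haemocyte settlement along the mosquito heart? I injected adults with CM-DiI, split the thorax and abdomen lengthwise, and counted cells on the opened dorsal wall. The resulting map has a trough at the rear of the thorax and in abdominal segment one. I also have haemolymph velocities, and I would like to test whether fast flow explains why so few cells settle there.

Confirm the trough before modelling it. Splitting the thorax injures flight muscle, which then takes up CM-DiI and hides haemocytes exactly where your map dips. Label fresh adults, chill them, and count that region through the dorsal cuticle with the body uncut and the thorax unsqueezed. Then open the same individuals, recount, and subtract each dissected count from its intact count. A loss accompanied by newly glowing fibres suggests that preparation contributed to the trough. Fit your flow model using the intact counts for this region, remembering that deep cells may remain unseen.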